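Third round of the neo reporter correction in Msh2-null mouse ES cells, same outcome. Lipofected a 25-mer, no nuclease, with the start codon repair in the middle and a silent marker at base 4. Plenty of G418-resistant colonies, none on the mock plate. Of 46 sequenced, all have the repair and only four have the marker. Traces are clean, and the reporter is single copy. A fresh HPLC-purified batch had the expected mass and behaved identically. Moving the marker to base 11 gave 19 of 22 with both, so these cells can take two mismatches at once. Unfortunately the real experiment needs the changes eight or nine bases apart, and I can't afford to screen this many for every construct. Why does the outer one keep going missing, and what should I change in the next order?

The oligo's 5′ arm is most likely being clipped off. After annealing, an endonuclease appears to remove the first six to eight bases. Any cut between your changes discards the marker, while G418 selects for molecules retaining the repair. That fits base 4 being lost and base 11 surviving. Protect the linkages just inside the marker, since protecting the 5′ end does little against an internal cut.

I'd order three versions on the same strand, keeping the nine-base spacing:

1. My first choice is your current 25-mer with three phosphorothioate linkages, joining bases 4 to 5, 5 to 6 and 6 to 7. Leave the rest unmodified. Start right at the marker, because a block further inward leaves cleavable bonds in between. This should keep the marker in most colonies, though the gain may vary with position and locus.
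2. Try an unmodified 40-mer with changes at bases 16 and 25, giving each 15 bases of flank. Extra length alone may not prevent a cut between them.
3. Try a 25-mer shifted to put the marker at 10 and the repair at 19. It may yield fewer colonies, but selection now demands the more exposed change.

Transfect equal molar amounts alongside the original. Pool at least 100 resistant colonies per condition and compare marker peaks in one Sanger trace each. Pick clones only from the design with the best product of colony yield and marker retention. At 50% retention, five clones give a 97% chance of a double.

If none helps, use prime editing, which suits Msh2-null cells.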